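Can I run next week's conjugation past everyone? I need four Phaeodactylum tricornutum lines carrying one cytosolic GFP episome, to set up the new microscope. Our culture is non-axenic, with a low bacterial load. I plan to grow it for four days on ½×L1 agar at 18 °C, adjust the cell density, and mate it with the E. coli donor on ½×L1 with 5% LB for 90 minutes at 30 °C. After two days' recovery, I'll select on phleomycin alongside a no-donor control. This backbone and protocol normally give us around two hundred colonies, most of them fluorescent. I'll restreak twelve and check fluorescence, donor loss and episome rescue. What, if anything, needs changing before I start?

You need four lines from a protocol that normally gives about two hundred colonies, so there is a large margin. Even a tenfold drop would leave twenty to pick from. If only sixty percent of twelve restreaks passed everything, you would expect seven good lines, and would fall short of four only about twice in a hundred attempts.

The resident bacteria are my first thought, because LB at 30 °C favours them over the diatom. But ninety minutes allows only two or three doublings at best, starting from a low load, against an enormous excess of donor. The longer stretches worry me little too, since the growth plates offer little organic carbon, and the dilute LB can support only limited growth during recovery. Some bacteria may survive phleomycin, but setting up a microscope does not require axenic lines.

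The warmth stresses Phaeodactylum, although this brief exposure is already part of your successful protocol. Two days of recovery allow roughly one or two divisions, which should be enough to express resistance. That could produce a few sibling colonies, but siblings would hardly matter for this purpose. Salt and high cell density can weaken phleomycin selection, and your usual plates and adjusted density should take care of that, with the no-donor control revealing any failure.

Further along, episome loss and variable expression could make brightness uneven. Loss accumulates over successive divisions without selection, so I expect little trouble from restreaks kept on the drug. Chlorophyll fluorescence is strong, but it is mainly red and confined to the plastid, so cytosolic GFP should be distinguishable. Lingering donor could give a false episome rescue, which your donor-loss test already covers.

I would change nothing and run the conjugation next week as written, keeping the four clearly fluorescent lines that best pass your planned screen. I am very confident that you will get enough, even if the colony count is somewhat below normal.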